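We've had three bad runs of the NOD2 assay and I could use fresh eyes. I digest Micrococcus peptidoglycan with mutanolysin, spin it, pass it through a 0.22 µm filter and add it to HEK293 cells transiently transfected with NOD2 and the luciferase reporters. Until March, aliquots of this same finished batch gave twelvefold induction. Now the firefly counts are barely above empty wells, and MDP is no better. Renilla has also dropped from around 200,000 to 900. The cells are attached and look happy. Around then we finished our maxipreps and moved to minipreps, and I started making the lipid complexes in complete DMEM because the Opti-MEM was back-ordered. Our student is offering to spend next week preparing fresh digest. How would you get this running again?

My best bet is that the transfection is failing, so I'd hold off on fresh digest. Renilla has fallen over 200-fold and MDP has failed too, neither of which a bad digest would explain.

1. Making complexes in complete DMEM is the likeliest cause, because serum interferes with complex formation for many lipids. Use plain DMEM without serum or antibiotics, with your usual lipid ratio and incubation time. The finished complexes can go onto cells in complete medium.
2. The minipreps may be contributing. Residual RNA inflates A260 readings, while salt, ethanol and endotoxin can reduce transfection. Check concentration with a DNA dye, look for mostly supercoiled plasmid on a gel, and confirm each construct by restriction digest. Replace doubtful preps with endotoxin-free midipreps or maxipreps.
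3. Detection is less likely, but could lower both signals. Check the reader settings and injectors, and read a known positive lysate with fresh substrates.

One plate should separate the first two. Compare complexes made in plain and complete DMEM, each with your minipreps and with a borrowed, proven Renilla or GFP plasmid. Use triplicate wells at 70 to 80% confluence, with about 100 ng total DNA per well of a 96-well plate, and read at 24 hours. If plain DMEM rescues both, it was the medium. If only the borrowed DNA works, remake your plasmids. If neither works and detection is fine, try fresh lipid, then an early-passage, mycoplasma-negative vial of cells.

Once Renilla is back near 200,000, compare unstimulated cells, MDP at about 1 µg/ml and your existing digest overnight. Keep the NOD2 plasmid low, around 1 to 5 ng per well, since excess raises the baseline. If you add ligands during transfection, keep that timing, as the lipid helps them enter.

I'd only remake the digest if MDP recovers and the digest doesn't. Your student's week would be better spent on maxipreps.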